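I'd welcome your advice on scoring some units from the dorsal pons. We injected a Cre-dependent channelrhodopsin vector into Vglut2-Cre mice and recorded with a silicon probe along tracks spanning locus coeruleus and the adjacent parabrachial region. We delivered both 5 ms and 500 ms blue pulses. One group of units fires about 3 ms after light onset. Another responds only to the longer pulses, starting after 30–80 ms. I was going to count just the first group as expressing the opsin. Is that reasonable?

Delayed spikes arise either when a small photocurrent slowly brings a cell to threshold or when illuminated neurons excite it synaptically. With opsin confined to noradrenergic locus coeruleus cells, the synaptic explanation appears unlikely, so long-pulse responders can be tagged. Reports on that are mixed, and anyone relying on it should check their own preparation.

Your Vglut2-Cre line puts the opsin in glutamatergic neurons, which can excite nearby cells. Your conventional reading is therefore the right one.

1. Score the 5 ms trials, measuring first-spike latency, jitter and response probability for each well-isolated unit.
2. Apply fixed limits, such as latency within about 5 ms, jitter around 1 ms or less, and spikes on most trials.
3. Confirm that evoked waveforms resemble spontaneous ones, and use opsin-free controls to exclude light artefacts.
4. Report the delayed group as light-responsive but untagged. It may include weak expressers, but a rate increase cannot distinguish them from cells driven through synapses.

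Finally, map the expression and probe tracks histologically to establish where the accepted units lay.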